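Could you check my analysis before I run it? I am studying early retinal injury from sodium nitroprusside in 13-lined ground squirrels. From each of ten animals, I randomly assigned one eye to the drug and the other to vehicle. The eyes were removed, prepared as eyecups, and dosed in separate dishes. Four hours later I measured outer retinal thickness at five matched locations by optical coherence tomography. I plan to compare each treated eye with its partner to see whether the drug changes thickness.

Your paired comparison is appropriate. The partner eye becomes a doubtful control when a damaging dose of nitroprusside is injected into the vitreous of a living squirrel, because the opposite retina can also degenerate and shrink the difference between eyes. That experiment needs baseline scans and separate animals given only vehicle. Your eyes were already in separate dishes when dosed, so nothing could pass between them through the animal.

Go ahead as follows.

1. Have someone who does not know the assignments mark the layer boundaries.
2. Average the five locations to obtain one thickness per eyecup.
3. For each squirrel, subtract the vehicle value from the drug value.
4. Plot the ten differences and, if they look roughly normal, use a paired t test. The 95% confidence interval is the mean difference ± 2.26 × SD/√10, where SD is the standard deviation of the differences.

Pairing accounts for variation between donors, and you need no additional animals. Describe the result as an acute effect in isolated tissue.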